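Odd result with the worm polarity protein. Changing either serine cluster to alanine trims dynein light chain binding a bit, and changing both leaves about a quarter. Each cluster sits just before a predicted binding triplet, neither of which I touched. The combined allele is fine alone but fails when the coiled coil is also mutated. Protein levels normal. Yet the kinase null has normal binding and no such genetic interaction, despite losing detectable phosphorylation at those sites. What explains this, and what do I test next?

The alanines probably weaken the binding sites directly. Dynein light chain (LC8) binds about eight residues as a beta strand, mostly before the triplet, so even a serine five residues upstream can matter, and modest losses at two motifs add up. The kinase null argues that their phosphates are dispensable. The genetic interaction still makes sense, because LC8 promotes dimerisation and could be redundant with the coiled coil. Partial binding may then be too little once the coiled coil is gone.

Test this by comparing wild-type, single-cluster and double-cluster fragments made in E. coli for binding to purified DLC-1, using ITC or fluorescence polarisation. If the defect persists without any phosphate present, the substitutions explain it. Synthetic peptides with single changes or phosphoserine can then identify the important positions.

If the fragments bind equally, consider residual phosphorylation by another kinase, or loss of another modification or partner. Repeat the worm pull-down after phosphatase treatment, which should reduce wild-type binding if residual phosphate matters, and check for maternal kinase if your nulls come from heterozygous mothers.

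In worms, mutate both triplets while keeping the serines, confirm loss of binding, and combine that with the coiled-coil mutation. The same failure would implicate LC8 binding, and rescue by an added dimerisation domain such as the GCN4 zipper would support redundant dimerisation. For a cleaner phosphosite allele, leave each triplet, at least five residues before it and a couple after it untouched, and change only serines outside those stretches. Score it in the coiled-coil mutant too, remembering that the retained serines go untested. Keep the combined strain balanced, and describe your existing allele as binding-deficient for now.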